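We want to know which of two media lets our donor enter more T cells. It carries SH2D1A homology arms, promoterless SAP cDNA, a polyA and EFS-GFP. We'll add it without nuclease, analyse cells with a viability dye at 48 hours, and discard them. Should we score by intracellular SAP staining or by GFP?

Autofluorescence from dead cells needn't trouble you, because the dye excludes them.

An early marker does exaggerate success if the conclusion concerns a later event, much as malaria cysts in a hot mosquito's gut overpredict parasites in its salivary glands. Your donor is a case in point: used for editing, it can turn half the cells green with essentially no SAP, possibly because EFS suppresses the native promoter. Claiming correction would call for a 2A-linked reporter without that promoter.

Your question, however, ends at delivery, which is what this GFP reports. Whether the cDNA could ever be expressed cannot change the ranking, and without nuclease a SAP stain would have almost no donor-derived protein to detect. Gate on live cells, and choose the medium with the higher green percentage.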